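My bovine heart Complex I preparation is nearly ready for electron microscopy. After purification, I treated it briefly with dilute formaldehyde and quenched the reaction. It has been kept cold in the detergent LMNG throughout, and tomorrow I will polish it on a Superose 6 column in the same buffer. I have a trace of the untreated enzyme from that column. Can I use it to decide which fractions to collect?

The enzyme stays in LMNG, a mild detergent that preserves its subunit contacts, so your earlier trace is the right guide. Expect the roughly one-megadalton complex, with its detergent belt, at about the same volume as before.

Formaldehyde-treated Complex I can elute largely as monomers when fixed cells are extracted in SDS, probably because too few covalent links form to survive denaturation. Nothing in your procedure denatures it, so its integrity does not depend on how many links you made.

Equilibrate the column in cold running buffer, spin the sample to remove precipitate, and inject a small volume. Collect narrow fractions across the position of the untreated peak. Leave out the void and any leading shoulder, which may contain aggregates or particles joined to one another. Then check the central fractions by negative staining, pool those with uniform L-shaped particles, and concentrate them for grids as you normally would.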